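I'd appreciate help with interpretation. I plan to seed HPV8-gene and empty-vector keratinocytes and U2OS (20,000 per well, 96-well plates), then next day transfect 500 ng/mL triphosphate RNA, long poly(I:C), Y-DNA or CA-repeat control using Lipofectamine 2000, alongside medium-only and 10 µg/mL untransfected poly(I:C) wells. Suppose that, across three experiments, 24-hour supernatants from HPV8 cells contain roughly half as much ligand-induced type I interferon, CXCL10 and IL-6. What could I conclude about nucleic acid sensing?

You could conclude that HPV8 cultures release less cytokine, but not yet that their sensing is impaired. Half as many surviving cells would give the same uniform halving of all three readouts.

That is a realistic alternative, because transfected poly(I:C) and triphosphate RNA can kill substantial numbers within 24 hours, and HPV8 genes can alter both growth and apoptosis. Equal seeding and the CA-repeat control do not account for ligand-induced death.

Measure viable cells in the harvested wells for every ligand, and check IFNB1 mRNA at roughly 4–6 hours, before much death. Comparable survival with weaker early induction would support dampened sensing or downstream signalling.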